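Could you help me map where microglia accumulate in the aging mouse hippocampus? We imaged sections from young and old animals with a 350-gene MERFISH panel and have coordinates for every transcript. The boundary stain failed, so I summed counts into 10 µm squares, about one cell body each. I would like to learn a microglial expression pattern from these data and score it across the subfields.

Revisit the grid first. Cell-sized squares can be so sparse that your microglial pattern tracks just one gene. Independent component analysis (ICA) unmixes overlapping cells, so bins near 40 µm can still reveal scattered microglia.

Bin at 10, 20, 30, 40, 60 and 90 µm, normalize with sctransform, and fit about 100 ICA components each time. Count each component's genes with loadings at least three standard deviations from its mean loading. Choose a width safely above where single-gene components multiply that still resolves subfields. Then map the component carrying several microglial markers.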